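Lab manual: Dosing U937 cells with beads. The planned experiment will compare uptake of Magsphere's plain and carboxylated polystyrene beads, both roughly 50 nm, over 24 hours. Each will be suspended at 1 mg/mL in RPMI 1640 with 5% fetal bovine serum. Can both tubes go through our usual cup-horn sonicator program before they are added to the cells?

Yes. Cup-horn sonication in this medium aggregates Magsphere's roughly 50 nm aminated beads, but this experiment includes none. Its plain and carboxylated beads remain mostly single under that treatment.

1. Sonicate both tubes at room temperature for 2 minutes at 30 W, alternating 20 seconds on with 20 seconds off, because both types disperse well at these settings.
2. Keep the full 24-hour exposure, because their sizes change little in this medium over that time.
3. Dose the cells and compare uptake as planned.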